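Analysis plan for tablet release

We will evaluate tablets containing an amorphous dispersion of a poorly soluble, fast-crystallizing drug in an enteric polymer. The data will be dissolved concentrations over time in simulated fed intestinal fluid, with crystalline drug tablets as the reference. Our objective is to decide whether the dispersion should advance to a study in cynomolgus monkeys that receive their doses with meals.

Fed release curves are normally generated at pH 5.8, whereas the fed monkey intestine reportedly ranges over pH 5–6. An enteric dispersion can supersaturate the standard medium yet reach only about crystalline solubility at pH 5.0–5.5, so we will check this formulation there.

The primary comparison will be release rate and plateau for both tablets in FeSSIF V2 at pH 5.0 and 5.8, using paddles at 75 rpm and 37 °C. Concentrations will be reported as S = C/Cs. We will obtain Cs by stirring excess crystals in each medium for 48 hours at 37 °C and ultracentrifuging, and will load vessels at about twice that value.

A drop confined to the dispersion will trigger runs at pH 5.5 and 6.0, X-ray diffraction of the residue and priority fed/fasted dosing of matched tablets, including samples between 8 and 24 hours. Otherwise we will test prolonged, gently stirred gastric exposure. Because these curves are unproven predictors of absorption, we will record fed exposure as unknown until it is measured, and use fasted dosing meanwhile.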